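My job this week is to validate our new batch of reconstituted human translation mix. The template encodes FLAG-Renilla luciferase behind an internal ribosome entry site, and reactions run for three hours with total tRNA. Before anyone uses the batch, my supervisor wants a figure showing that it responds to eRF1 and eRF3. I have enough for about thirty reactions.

Luminescence counts active enzyme whether or not it ended at the right codon. Without release factors, a mismatched tRNA probably decodes the stop eventually, and the lengthened luciferase may still work. The light could barely drop, so my figure must rest on product size.

First I will confirm that FLAG is N-terminal, then find the next in-frame stop and the transcript end. At 0.11 kDa per codon, forty extra codons would add 4.4 kDa, and my gel must resolve whatever I calculate.

I will run complete, minus-release-factor and minus-eEF2 reactions, dividing each between the luminometer and a FLAG blot. The eEF2 omission shows real failure of synthesis. Activity goes on a linear axis, with room for two nearly full bars. If a small gap matters, I will get the standard deviation from a pilot and use 16 × (SD / difference)² independent reactions per condition, for 80% power at 5% significance.

The main thing to find is heavier product in the release factor omission. I must read the entire lane, since several weak bands can pass for lost synthesis. I can scale up faint reactions and remove tagged elongation factor if it distorts the gel.

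Next I will treat aliquots with RNase A and use a neutral-pH gel, with a known stalling construct alongside. Shifts that collapse indicate peptidyl-tRNA, and those that remain suggest extension.

Bright reactions would not prove contamination. To test that, I will blot each cell-derived component, at its per-reaction amount, for both factors beside standards down to one fiftieth of the working dose.

Finally, I will repeat this with another protein. Any later claim of factor independence requires an ordinary stop to give shifted products in this same mix.

The evidence is from one system at 6 mM magnesium, which may encourage miscoding, and the active species was not identified. Other labs report mixed outcomes, so I will also try a shorter incubation, where dependence may be stronger.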